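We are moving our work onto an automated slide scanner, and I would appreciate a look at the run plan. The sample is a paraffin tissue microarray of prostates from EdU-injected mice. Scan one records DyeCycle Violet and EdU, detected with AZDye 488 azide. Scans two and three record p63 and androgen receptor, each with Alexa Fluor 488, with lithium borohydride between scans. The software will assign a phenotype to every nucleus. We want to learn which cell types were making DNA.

Run as written, this would report that nearly all DNA-synthesizing cells express both p63 and androgen receptor, suggesting an intermediate population that may not exist. Your antibody fluorescence will bleach between scans, but the clicked dye will stay strong through both treatments. The software will credit it to each new green marker, and changing the instrument does nothing to prevent that.

Start by fixing the channel assignments, which matters more than anything else. Put both antibodies in orange or far red, and allow no new green stain after EdU detection. Should one antibody have to stay green, scan it first, treat the slide with lithium borohydride at 1 mg/mL for 15 minutes, and make sure it is blank before clicking. You should see no appreciable loss of EdU labeling.

For the click itself, cover the array for 30 minutes with PBS containing 0.8 mM copper sulfate, 1 mg/mL ascorbic acid and 0.2 µM picolyl azide dye. Avoid 2–10 µM azide, which gives more background.

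Have the software register cores on DyeCycle Violet. Like EdU, it lasts and only needs applying once.

Insert a scan after each bleach and before restaining, using the following round's profile with automatic exposure turned off. From scans with identical settings, compute (after − background) / (before − background) to get the fraction remaining.

Run the next section of the array alongside, leaving out the later antibodies. The percentage of EdU-positive nuclei called positive there estimates the false-positive rate for each marker.

If any arrays have already been through the old plan, set their double-positive calls aside and restain serial sections. Convincing p63 in unlabeled basal cells does not validate those calls.

This advice rests on qualitative observations in mouse paraffin tissue, so I cannot tell you the exact fraction that survives. Your added scans will measure it, and you should repeat them if you change dye, preparation or bleach.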